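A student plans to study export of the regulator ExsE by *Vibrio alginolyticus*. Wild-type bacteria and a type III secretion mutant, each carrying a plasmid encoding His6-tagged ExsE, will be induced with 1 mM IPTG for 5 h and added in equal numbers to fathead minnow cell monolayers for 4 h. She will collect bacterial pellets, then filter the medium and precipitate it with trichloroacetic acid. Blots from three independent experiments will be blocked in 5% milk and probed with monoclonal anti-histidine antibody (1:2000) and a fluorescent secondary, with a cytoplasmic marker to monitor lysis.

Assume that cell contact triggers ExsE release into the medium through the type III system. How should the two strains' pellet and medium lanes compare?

Both strains make tagged ExsE after induction, but only the wild type can export it on cell contact. Could the antibody mistake a native histidine-rich protein for ExsE? To mislead her, that protein would have to run at ExsE's small size and appear only in wild-type medium. This is unlikely, since both samples share the same bacterial background, fish cells and medium, and the cytoplasmic marker would reveal unequal bacterial lysis.

Both pellets should therefore contain ExsE, possibly less in the wild type because some has left. The medium should show a clear ExsE band for the wild type and little or none for the mutant, with the cytoplasmic marker confined to the pellets.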